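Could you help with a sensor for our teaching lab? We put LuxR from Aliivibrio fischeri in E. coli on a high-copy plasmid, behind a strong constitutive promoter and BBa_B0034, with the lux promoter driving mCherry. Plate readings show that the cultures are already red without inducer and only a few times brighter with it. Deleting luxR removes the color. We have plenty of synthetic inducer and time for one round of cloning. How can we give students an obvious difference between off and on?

Spend that round cutting LuxR translation about a hundredfold. Your deletion shows that the leak depends on LuxR, which you probably make in great excess. Surplus activator can turn on transcription without ligand and also depress induced output, so less of it may give both paler controls and redder induced cultures. Weakening mCherry translation would dim both.

1. Replace the ribosome-binding site of luxR with BBa_B0033, nominally 1% of BBa_B0034. Also build a weaker version with an inefficient start codon. Keep mCherry translation strong and unchanged.
2. Run full dose responses beside the original. Fit background-corrected fluorescence per optical density to a Hill curve, comparing baselines and plateaus separately.
3. Expect the half-maximal concentration, EC50, to rise. You can afford this, so plan on dosing at ten to twenty times the new value.
4. Keep the design with the best on/off ratio at the classroom dose, checking that its baseline is distinguishable from autofluorescence.

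The evidence comes from the related activator BjaR in one strain, so your comparison will establish whether LuxR benefits as much.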